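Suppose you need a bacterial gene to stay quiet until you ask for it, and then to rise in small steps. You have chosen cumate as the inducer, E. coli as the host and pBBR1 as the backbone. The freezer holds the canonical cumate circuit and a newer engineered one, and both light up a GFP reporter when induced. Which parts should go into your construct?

Most people take the newer pair, P_CymRC and CymR^AM, but on this backbone it leaks more than the canonical circuit, even in E. coli. It also responds at lower doses, leaving you less room to titrate. The leak comes from the repressor's two substitutions, S110G and especially A171V. They lie outside the DNA-binding domain, yet they weaken the off state.

So keep the engineered promoter and cassette, including the codon-optimized repressor gene, and put back serine 110 and alanine 171. Change both, since either substitution adds leak. Expect this hybrid, CymR^GV, to be tighter than either parent.

That ranking rests on one backbone in two species, so check all three in your host. Run solvent alone and cumate from a few micromolar to about 200 µM, continuing upward if there is no plateau. Divide blank-corrected fluorescence by blank-corrected OD600, and look separately at the floor, the ceiling and the span of useful doses. Finally, examine uninduced cells by western blot and a sensitive enzyme assay, because cells that look dark can still make enough protein to matter.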